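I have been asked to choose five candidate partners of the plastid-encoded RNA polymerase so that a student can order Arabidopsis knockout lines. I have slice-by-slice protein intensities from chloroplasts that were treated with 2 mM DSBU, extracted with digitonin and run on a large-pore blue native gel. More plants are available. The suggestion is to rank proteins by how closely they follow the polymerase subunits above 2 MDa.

My ranking can only include what entered the gel. These chloroplasts were cross-linked first, so digitonin probably left much of the protein behind. I could cost the student months by choosing genes from that remnant. Repeating with dodecyl maltoside would hardly help, since it brings out little this large.

I need new profiles before ordering seeds. I will cross-link with 1 mM DSBU and trust those bonds to carry the assemblies through 20 minutes in 1% SDS at room temperature. After a two-minute spin at 20,000 × g, the supernatant goes onto a large-pore gel, with no Coomassie anywhere and 0.1% SDS at the cathode. A second SDS lane without DSBU will show which signal depends on linking.

Then I will confirm that known polymerase subunits cluster, rank their comigrating proteins, and favor those supported by interprotein cross-links. A missing link won't disqualify a candidate. The polymerase can appear several times heavier in SDS than in nonionic detergents, possibly through altered migration, so I won't treat its position as proof of extra partners.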